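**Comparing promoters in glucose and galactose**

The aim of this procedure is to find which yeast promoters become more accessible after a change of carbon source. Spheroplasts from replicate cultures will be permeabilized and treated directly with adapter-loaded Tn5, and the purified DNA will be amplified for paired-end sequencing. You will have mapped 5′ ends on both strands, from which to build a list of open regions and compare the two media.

Use ordinary ATAC-seq. Tn5 is a poor choice when sites must be located from read ends in a crosslinked, sonicated yeast ChIP, because it puts many ends on the wrong side of the bound factor. That job calls for ligation. Here nothing is immunoprecipitated, and nothing depends on the strands flanking a crosslink.

1. Match cell number, enzyme amount and reaction time across samples, because the ratio of Tn5 to chromatin affects the fragments you recover.
2. Tagment, purify and amplify with as few cycles as practical, to limit duplicates.
3. Align the reads and remove mitochondrial and duplicate fragments, which would distort the counts.
4. Pool 5′ ends from both strands. Each marks a place Tn5 could reach, whichever way the read points.
5. Call open regions and compare normalized counts across replicates. Compare each region with itself between media, since Tn5's sequence preference also affects differences between regions.

Strand mixing has no bearing on this measurement, so keep tagmentation and proceed with the standard accessibility analysis.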